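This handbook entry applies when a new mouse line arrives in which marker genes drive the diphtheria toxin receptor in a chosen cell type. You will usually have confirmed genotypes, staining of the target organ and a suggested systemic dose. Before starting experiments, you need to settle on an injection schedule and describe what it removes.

1. Screen every driver gene across the body, using expression data or staining, and collect organs where they overlap. Checking only blood, spleen and gut can overstate specificity. For example, the microglial markers Tmem119 and Cx3cr1 are both active in adult lung interstitial macrophages.
2. Prioritize cells with current Cre protein and strong activity of the receptor's promoter, because lineage labeling alone overpredicts killing.
3. Include vehicle, toxin-treated littermates lacking the receptor, and doses well below the suggested one. With those two drivers, the lung cells disappear at roughly a tenth of the dose that reduces microglia. That ratio comes from one cross, so titrate your own line, route and lot.
4. Harvest target and peripheral organs together on days 1, 3 and 7 and during your experimental window. A population can disappear and recover before a late harvest.
5. Compare absolute counts for each subset, since abundant neighbors mask losses.
6. If no dose is selective, keep a low-dose group that loses only the peripheral cells. It tests whether their loss suffices to produce your phenotype.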